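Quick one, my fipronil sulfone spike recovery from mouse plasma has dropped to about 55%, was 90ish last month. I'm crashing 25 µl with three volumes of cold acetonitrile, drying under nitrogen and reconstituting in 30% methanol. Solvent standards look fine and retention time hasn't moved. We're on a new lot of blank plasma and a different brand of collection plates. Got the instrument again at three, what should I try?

My best bet is that the sulfone is sticking to the new plates after drying, since it's hydrophobic and 30% methanol is a weak solvent for it. Next is ion suppression from the new plasma. Solvent standards that skip the plate would miss both.

Before three, prepare these in triplicate at the same final concentration. Dry solvent standard in the new plate and in an old plate or glass, and reconstitute as usual. Add another new-plate set reconstituted in 70% methanol. Then spike finished blank extracts from each plasma lot in glass vials, and run everything against an undried standard, alongside your usual pre-extraction spike.

If only the new plate is low and stronger solvent rescues it, switch solvent or go back to the old plates. Adding the methanol first, vortexing, then adding water helps it redissolve. Inject less if the peak fronts.

If the post-extraction spike is low in the new lot, it's suppression. Dilute the extract fivefold if sensitivity allows, or use phospholipid removal plates, ideally with an isotope-labeled internal standard.

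If only the pre-extraction spike is low, the loss is in the crash, so try four or five volumes and vortex longer. If all the dried standards are low, reduce the heat and stop just at dryness.

To get samples through today, skip drying and inject supernatant diluted 1:1 with water from glass, with calibrators and QCs prepared identically.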